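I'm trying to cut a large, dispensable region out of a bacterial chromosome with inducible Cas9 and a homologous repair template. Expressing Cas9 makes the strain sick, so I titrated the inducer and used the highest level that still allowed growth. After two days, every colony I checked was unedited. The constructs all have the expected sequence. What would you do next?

Most people would induce for longer or change guides, but your guide may simply need more Cas9. Your titration found what cells tolerate continuously, and they can survive considerably more for a short time.

Grow an uninduced culture, wash it, and add roughly five times the concentration that stops growth, staying below the Cas9-free parent's limit. After one generation, plate without inducer and screen again. Keep your old condition as a control, because evidence for the benefit is limited. Expect no gain if the inducer itself is toxic, the promoter is saturated or repair is the bottleneck.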